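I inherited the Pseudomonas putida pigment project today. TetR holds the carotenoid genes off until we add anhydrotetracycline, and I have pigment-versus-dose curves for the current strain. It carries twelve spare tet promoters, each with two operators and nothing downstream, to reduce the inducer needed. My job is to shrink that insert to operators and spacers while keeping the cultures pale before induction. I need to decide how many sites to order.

The natural first move is to order 24, one for each existing operator. But bare operators should capture TetR better than those within promoters, even geneless ones. I would probably get pigment before induction, poorer fold induction and a lower half-maximal dose.

So I will order 6, 12, 18 and 24, keep the backbone fixed, and titrate them beside the old insert and empty vector, adding lower doses. The ranking comes from E. coli and might differ here, which that comparison will reveal. I will keep the shortest array that matches our existing curve.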